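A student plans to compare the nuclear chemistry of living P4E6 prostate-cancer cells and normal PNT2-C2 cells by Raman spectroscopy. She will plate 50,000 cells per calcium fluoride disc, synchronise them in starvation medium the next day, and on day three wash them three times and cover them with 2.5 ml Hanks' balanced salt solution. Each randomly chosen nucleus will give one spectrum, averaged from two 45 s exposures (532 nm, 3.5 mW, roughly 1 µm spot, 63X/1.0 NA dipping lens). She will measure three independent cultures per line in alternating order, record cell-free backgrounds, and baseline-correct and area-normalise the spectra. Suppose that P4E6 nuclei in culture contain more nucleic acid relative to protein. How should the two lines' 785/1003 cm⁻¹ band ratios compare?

The band near 785 cm⁻¹ arises mainly from pyrimidine ring breathing and the nucleic acid backbone, while the sharp 1003 cm⁻¹ band comes from phenylalanine in proteins. Each scales with the amount of material in the focal volume, so their ratio tracks nucleic acid relative to protein. Area normalisation multiplies both by the same factor and leaves the ratio unchanged.

Laser damage deserves consideration, because 3.5 mW for 90 s delivers about 0.3 J of green light to a small spot. However, nucleic acids and proteins barely absorb at 532 nm, and the surrounding liquid removes heat efficiently. Some photochemical stress is possible, but changing the answer would require substantial loss or redistribution of nuclear material during acquisition, preferentially in one line. That is unlikely with each nucleus measured only once, and comparing the first and second exposures would reveal such drift.

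A 1 µm spot also samples only part of a nucleus, and may land on a nucleolus or include some overlying cytoplasm. The high-aperture objective concentrates collection within a depth of a few micrometres, comparable to nuclear thickness, so the signal should be mainly nuclear. Spot placement will broaden the distributions, but is unlikely to reverse their means. Calcium fluoride and the salt solution contribute little at these two bands.

Finally, starvation could affect the lines differently by changing their RNA content and cell-cycle distribution. This may alter the size of the gap, but both receive the same treatment, and nothing given suggests a differential response large enough to erase it.

P4E6 nuclei should therefore show the higher mean 785/1003 cm⁻¹ ratio, with some overlap between individual cells. This indicates more nucleic acid relative to protein, although it does not separate DNA from RNA or give absolute concentrations.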